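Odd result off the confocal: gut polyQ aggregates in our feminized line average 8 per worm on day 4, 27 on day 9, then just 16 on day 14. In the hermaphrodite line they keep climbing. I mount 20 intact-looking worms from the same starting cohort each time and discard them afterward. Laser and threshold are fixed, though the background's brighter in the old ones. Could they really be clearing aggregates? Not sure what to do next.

Clearance is possible, but I'd bet on selective loss of the worms with the most aggregates. You image different animals each time, so if heavily affected females die, rupture, crawl off or stop looking intact between days 9 and 14, the average falls without any worm losing an aggregate. If yours are unmated fog-2 females, look first at vulval rupture, which can remove over half a cohort. That varies between labs and may not hold for other feminizing mutations, so check your plates for gut extruded through the vulva. Compare deaths, censoring by cause and the fraction you rejected in each line over that interval. Very few losses would argue against selection.

Undercounting is the next candidate. Gut autofluorescence rises with age, and at a fixed threshold neighboring puncta can merge with the background into a few large objects, or be rejected by a size filter. Recount some existing day-9 and day-14 stacks by eye, blinded, and overlay the segmentation masks. If the drop disappears, use local background subtraction and reanalyze everything. Check that the stacks span the whole gut, and image age-matched worms without the reporter to see what the background contributes. Fewer but larger puncta with similar total intensity would suggest merging, either optical or real.

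The deciding experiment is to follow individuals. Keep about 30 worms per line on separate plates, or about 75 females if rupture is common, and image each on days 9, 11 and 14, using brief, mild immobilization without azide and recovering them afterward. Record every animal's fate, including the unhealthy ones. If high-count worms disappear while the survivors' counts hold or rise, you have selection. If recovery is too hard on old worms, sort them on day 9 into high and low burden groups under a fluorescence dissecting scope and compare survival, counting ruptures as deaths.

Should counts really fall within individuals, check whether reporter expression has dropped or the intestine has deteriorated before calling it clearance. A western blot of soluble and insoluble reporter, with its transcript level, would help there. Only then would I test autophagy or proteasome involvement, adding mated females to see whether reproductive state explains the difference between lines. Start extra, since mating can largely prevent rupture but cost about half the animals through internal hatching.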